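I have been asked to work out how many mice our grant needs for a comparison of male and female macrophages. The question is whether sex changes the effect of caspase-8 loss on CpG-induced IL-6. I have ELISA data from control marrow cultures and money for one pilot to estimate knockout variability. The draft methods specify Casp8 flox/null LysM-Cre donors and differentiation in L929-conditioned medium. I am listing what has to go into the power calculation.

The calculation needs variability from cells that really lack caspase-8, and this draft may not supply any. With just one allele to excise, progenitors may lose the protein too young to survive. Escapers would replace them, and I would budget an entire grant around undeleted cells.

I will rewrite the pilot for flox/flox LysM-Cre donors of both sexes, where full loss may come later, with Cre-negative siblings as controls. All marrow will get recombinant M-CSF at 100 ng/mL. I will not add Ripk3 deficiency or continuous necrostatin-1 as insurance, because the cells can grow without them and either would flatten the effect I am sizing.

After replating on day 6, I will give 5 µg/mL CpG on day 7 and measure IL-6 and LDH at 3, 6 and 12 hours.

Not every lab gets this to work, and the reason it should is still conjecture. I will require acceptable yield, macrophage markers, and deletion by PCR and immunoblot. Only then will I use the between-mouse variance to power the sex-by-genotype interaction.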